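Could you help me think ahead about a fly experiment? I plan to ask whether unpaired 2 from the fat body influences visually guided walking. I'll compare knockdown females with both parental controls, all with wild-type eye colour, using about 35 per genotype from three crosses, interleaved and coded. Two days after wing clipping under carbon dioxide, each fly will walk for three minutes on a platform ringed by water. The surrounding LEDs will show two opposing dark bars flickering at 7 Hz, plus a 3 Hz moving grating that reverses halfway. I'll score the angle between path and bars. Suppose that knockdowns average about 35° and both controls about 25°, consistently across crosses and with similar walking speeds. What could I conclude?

Each fly reaches the platform two days after anaesthesia and clipping, ample time for the acute effects of brief carbon dioxide exposure to fade. Aroused by transfer and unable to fly, she walks between the bars while the grating pulls her sideways. Three minutes allows little fatigue, and the reversal balances turning bias. Lingering injury would have to affect knockdowns selectively, which shared handling and similar speeds make unlikely.

What she sees matters more. Poor motion vision or stronger attraction to bars could mimic better attention, but either would reduce her angle, whereas the knockdowns' angle rises. The converse remains plausible: weaker bar fixation or a stronger turning response to motion could add 10°, a substantial shift when random headings would average about 45°. These would still be changes in visually guided walking, so they limit the explanation without undermining the question asked.

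The result would support the conclusion that fat-body unpaired 2 knockdown alters visually guided walking, making females align less closely with the bars during competing motion, without a general slowing. Calling this greater distractibility would require bars-only and grating-only trials showing that each response is normal by itself.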